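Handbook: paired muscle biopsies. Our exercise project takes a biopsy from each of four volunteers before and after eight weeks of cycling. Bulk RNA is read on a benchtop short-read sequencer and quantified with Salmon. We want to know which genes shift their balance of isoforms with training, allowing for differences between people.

1. Run Salmon with Gibbs resampling and import with `catchSalmon`. Compute `catch$counts / catch$annotation$Overdispersion`, because reads shared between isoforms inflate count variance.
2. Build a DGEList with gene identifiers, then apply `filterByExpr` and `normLibSizes`, so that both act on divided counts.
3. In edgeR 4.6 or later, fit `~ volunteer + training` with `glmQLFit`. Run `diffSplice` with the gene identifiers and training coefficient, and rank with `topSplice`. With three to five replicates, this generally controls false discoveries and finds far more than satuRn, which detects little.
4. For a second opinion, match the input to the model. Give limma and DEXSeq's gene-level tests divided counts. Give satuRn raw estimated counts, since division worsens its rankings. Skip DRIMSeq, whose excess false discoveries persist after division.
5. Check the result, because this advice rests on two-group simulations and other labs report mixed outcomes. Plot biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should rejoin the trend, and t-test P-value histograms should be flat apart from a peak near zero.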